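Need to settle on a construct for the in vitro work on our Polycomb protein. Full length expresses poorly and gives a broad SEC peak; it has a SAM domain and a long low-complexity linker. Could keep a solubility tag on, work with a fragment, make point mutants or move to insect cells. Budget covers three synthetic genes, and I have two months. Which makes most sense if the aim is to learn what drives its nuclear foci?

I'd use point mutants, with a cleavable MBP tag. SAM domains in Polycomb proteins often polymerise head to tail, which could explain both the broad peak and the foci.

Spend the three genes on codon-optimised full-length wild type, a SAM interface mutant and a linker deletion. Choose the mutation in the mid-loop or end-helix surface by alignment with Polyhomeotic or Scm. Fragments can then be made cheaply by PCR.

Express at 16 to 18 °C overnight, purify in about 500 mM salt with nuclease, and check that A260/A280 is near 0.6. A sharper, later peak from the mutant would implicate polymerisation. Cleave MBP just before assays, since it can suppress condensation, and test at about 150 mM salt with and without DNA or chromatin.

Put the same three variants into cells straight away, fluorescently tagged, at near-native levels and ideally without endogenous protein, which could recruit the mutants. That is what tells you whether the SAM, the linker or both drive foci.

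If full length is still unusable by week three, switch to a SAM plus linker fragment, with and without the mutation, accepting that it may lose chromatin binding. I'd choose insect cells only if the system is already running nearby, as setup could consume most of your two months.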